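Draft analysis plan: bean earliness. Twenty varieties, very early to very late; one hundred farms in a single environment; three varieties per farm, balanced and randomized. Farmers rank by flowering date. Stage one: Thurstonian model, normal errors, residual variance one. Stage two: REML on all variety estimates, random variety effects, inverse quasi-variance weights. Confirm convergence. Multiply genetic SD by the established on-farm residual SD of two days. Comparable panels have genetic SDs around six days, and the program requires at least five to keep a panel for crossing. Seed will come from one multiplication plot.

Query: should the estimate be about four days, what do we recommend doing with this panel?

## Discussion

What would four days mean here? I first check the scale. A genetic SD of six days is three times the residual SD. Most trios will therefore be ranked almost without error. That is good for ordering varieties. But how does the model learn distances? It learns them from reversals, and there will be few.

Could something simpler distort the result? Seed comes from one plot, allocation is randomized, and there is one environment. The residual SD is established. I see little to worry about there.

So are there enough reversals? Each variety appears on fifteen farms, and each pair meets only once or twice. The earliest variety could easily come first every time. The latest could always come last. Whole groups might separate this way. Their distances then have no finite maximum likelihood estimate. Would the convergence check catch that? Not reliably, since software can stop quietly on a flat likelihood.

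What does stage two do with those varieties? Their estimates are extreme, which at first suggests inflation. But their quasi-variances can be enormous, so they get almost no weight. REML then judges the spread mostly from the middle of the panel. Is that enough to matter? Losing two varieties from each end of twenty cuts a normal spread by roughly a quarter. Six days becomes about four and a half. Inflation among the remaining estimates could offset some of this, so I am unsure of the net size. Still, I think a qualifying panel could plausibly return four.

What do I recommend, then? Keep the panel for now. I am fairly confident that this estimate cannot show it falls below five days. Record actual flowering dates for all twenty varieties in a small replicated trial in the same environment. Apply the five day rule to the genetic SD from those dates.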